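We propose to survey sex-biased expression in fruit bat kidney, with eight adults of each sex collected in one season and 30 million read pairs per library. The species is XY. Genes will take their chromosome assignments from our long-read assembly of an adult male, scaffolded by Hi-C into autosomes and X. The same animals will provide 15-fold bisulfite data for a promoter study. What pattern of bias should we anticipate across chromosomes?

The design sorts results into categories that don't exhaust what was sequenced: the reference bat had a Y, and the chromosome list has none. Whatever lacks a category of its own is liable to be absorbed into another, and its properties are then credited to the wrong owner.

I would anticipate little bias at most genes, with some female excess among those escaping X inactivation. But if Y fragments were joined to other scaffolds, you may also see clusters of apparently X-linked or autosomal genes expressed only in males. You would report strong repression in females, when females simply lack the genes. I can't tell whether this assembly is affected, and a normal twofold female depth over the whole X wouldn't clear it.

The proposal should state that an assembly listing no Y may still have megabases of Y inside other chromosomes, and should measure linkage first. Your bisulfite reads will serve. Scale each bat to its autosomal depth, retain positions uncovered in either sex, and widen the windows until autosomal ratios are steady. Flag regions where females have less than about 30% of male depth. Locate Sry by homology to see how known Y scores, because this threshold can miss a quarter to a third of Y fragments. Then confirm candidates by male-specific PCR, and remove those blocks and their genes from the X and autosomal comparisons.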